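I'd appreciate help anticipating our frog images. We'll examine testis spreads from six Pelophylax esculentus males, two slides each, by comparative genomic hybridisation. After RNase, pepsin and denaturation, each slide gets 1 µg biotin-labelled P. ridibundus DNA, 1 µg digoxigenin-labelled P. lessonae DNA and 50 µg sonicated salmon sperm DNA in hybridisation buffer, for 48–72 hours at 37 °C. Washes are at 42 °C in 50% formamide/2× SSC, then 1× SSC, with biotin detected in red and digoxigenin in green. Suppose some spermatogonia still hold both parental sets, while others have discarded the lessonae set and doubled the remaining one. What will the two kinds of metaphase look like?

Let's follow the chromosomes first. A hybrid spermatogonium starts with 26, made up of 13 from ridibundus and 13 from lessonae. Discarding the lessonae set leaves 13, and doubling restores 26. Counting alone therefore cannot separate our two kinds, and the colours have to do it.

Now we follow the probes. Each labelled fragment can reanneal in solution, bind a chromosome or leave in the wash. Salmon DNA reduces general sticking but does little to block frog-specific repeats, so shared sequences will receive both colours. Could that hide parentage? It would if nearly all the signal came from repeats of similar sequence and abundance in both species. But the two probes compete in equal amounts, and these genomes differ substantially in their repeats, notably the centromeric satellite that is much more abundant in ridibundus. Shared sequences should add a mixed background and some yellow regions while leaving a usable difference in colour ratio. Unlabelled frog competitor might sharpen this, but we should not need it.

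Next, where does the green probe go when no lessonae chromosomes remain? Some still binds conserved sequences on ridibundus chromosomes, so residual green does not mean elimination failed. Discarded lessonae DNA may also linger in micronuclei, outside the metaphase. At imaging, we should set the colour balance on mixed metaphases from the same slide and hold it fixed, since automatic scaling would exaggerate that residual green.

We should therefore see 26 chromosomes in both kinds, each set having five large and eight small members. Cells retaining both genomes will show 13 red-dominant chromosomes, with especially bright centromeric regions, and 13 green-dominant ones. Cells that eliminated and doubled will show 26 red-dominant chromosomes forming 13 matching pairs by shape, with no green-dominant set. Both may show yellowish shared regions, such as the ribosomal repeats.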